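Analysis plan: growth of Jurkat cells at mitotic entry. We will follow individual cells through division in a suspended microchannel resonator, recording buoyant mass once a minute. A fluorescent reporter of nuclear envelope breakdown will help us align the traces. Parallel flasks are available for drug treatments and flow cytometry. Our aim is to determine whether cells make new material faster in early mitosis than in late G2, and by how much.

Buoyant mass includes dissolved solutes, and animal cells swell by roughly 10–20% on entering mitosis, possibly through ion uptake. A steeper slope therefore need not reflect biosynthesis, even if translation rises simultaneously.

We will weigh cells in vehicle or the sodium–proton exchange inhibitor EIPA, starting at 10 µM, added one to four hours before mitosis and maintained throughout. Volume measurements must show suppressed swelling, with G2 growth preserved.

For each cell, we will fit the last 30 minutes of G2 and first 15 of mitosis, ending before the metaphase slowdown. Each slope will be divided by its window's mean mass. The mitotic-to-G2 ratio under EIPA will be our biosynthesis proxy, and the mean vehicle ratio minus the mean EIPA ratio will estimate the swelling-associated contribution.

Both arms will receive ten-minute O-propargyl-puromycin pulses, with prophase signal normalised to G2. If EIPA removes the excess and leaves translation unchanged, we will report the excess as swelling-associated. If translation falls too, the result is inconclusive. An excess surviving verified inhibition would make increased biosynthesis more plausible.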